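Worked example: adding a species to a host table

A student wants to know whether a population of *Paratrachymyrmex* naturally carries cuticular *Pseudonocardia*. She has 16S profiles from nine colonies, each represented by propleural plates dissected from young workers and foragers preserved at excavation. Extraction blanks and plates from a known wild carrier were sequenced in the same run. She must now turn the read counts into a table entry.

A bacterial profile describes the tissue extracted, as it was when the animal was preserved. This causes trouble when ants have lived in captivity, where they can gain cuticular bacteria absent in nature, or when whole bodies are extracted, so that gut *Pseudonocardia* can pass for a surface population. Here the material is plates from workers preserved at excavation. Neither problem arises, and the student can read the profiles in the ordinary way.

She compares each colony's *Pseudonocardia* signal with the blanks and the known carrier. If the colonies are consistently positive, she enters the population as a natural cuticular host. The genus need not dominate, because Actinobacteria usually account for less than a quarter of field reads, and abundance varies with worker age.

She then confirms that the call holds with rarefied and unrarefied counts. If only occasional colonies are positive, she records sporadic carriage and codes it both ways in later comparisons. No further collection or rearing experiment is needed to accept her positives, which apply to the population she sampled.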